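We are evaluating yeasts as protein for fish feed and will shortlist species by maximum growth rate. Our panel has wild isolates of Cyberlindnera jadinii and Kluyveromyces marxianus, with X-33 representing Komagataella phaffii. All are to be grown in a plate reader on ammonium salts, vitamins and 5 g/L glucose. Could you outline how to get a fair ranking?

First, let Y-11430 (CBS7435) represent Komagataella. X-33 could unfairly lower that species' rank, because its weakened His4 (C557G) slows growth in histidine-free media like yours. Its GS115 ancestry also brings over 70 other mutations that supplementation cannot fix.

If you must keep X-33, give the whole panel 40 mg/L L-histidine during both precultivation and the assay. Add wells at twice that concentration, and go higher if growth accelerates. Rank by the exponential-phase gradient of ln(OD) over time, and label that entry as histidine-supplemented X-33.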